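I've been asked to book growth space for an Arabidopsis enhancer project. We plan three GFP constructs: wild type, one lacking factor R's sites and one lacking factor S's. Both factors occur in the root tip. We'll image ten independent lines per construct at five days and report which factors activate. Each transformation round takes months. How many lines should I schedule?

The count depends on whether a few partial removals can answer the question. They assume that cutting further could only lower activity, but a leftover piece may be suppressing the rest. A spectrin fragment that hardly binds its partner in yeast binds strongly once another helix is removed, probably by exposing the site.

Our leftover would be S's sites in the R mutant. Dark roots might mean unleashed repression, and thirty lines would only make a mistaken activator look convincing. I know this from a fly enhancer, so in plants it's a suspicion.

Still, sites required for expression can be blocking a repressor whose own sites appear idle or slightly activating. I'll book forty lines, adding ten double mutants in the same round, and image them together against a common reference. If removing S's sites barely affects the wild type but relights a dark R mutant, that indicates counter-repression. I'll schedule the assignment of roles after that comparison.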